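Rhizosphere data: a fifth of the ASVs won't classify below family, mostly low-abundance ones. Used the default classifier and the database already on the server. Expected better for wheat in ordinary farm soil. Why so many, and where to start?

This is probably normal. Even ordinary farm soil is full of uncultured lineages with no named genus, and a short amplicon often can't separate those that have one. Assuming this is 16S, a fifth of ASVs stopping at family is quite good. Start by calculating their share of the reads. If it's modest and spread across typical soil groups, carry on.

If you want to improve it, I'd check these in order:

- The server's database may be old. Greengenes 13_8 dates from 2013, so reclassify with a current SILVA or Greengenes2 release and compare.
- The classifier may have been trained on another region. Use a full-length one or train it on references trimmed with your primers.
- Some ASVs may be artefacts or host DNA. Confirm that primers and chimeras were removed, drop sequences of implausible length, and filter out wheat chloroplasts and mitochondria.

BLAST the twenty most abundant unresolved ASVs as a quick test. Close matches to one named genus suggest a database or classifier problem, while uncultured hits or ties between genera mean family is the honest answer. If an ASV's two halves closely match different genera, suspect a chimera. Even high-fidelity polymerases make them, and chimera filters miss some.

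Don't lower the confidence threshold just to gain names. Keep the plausible ASVs in your diversity analyses and label them by family, such as "unclassified Chitinophagaceae".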